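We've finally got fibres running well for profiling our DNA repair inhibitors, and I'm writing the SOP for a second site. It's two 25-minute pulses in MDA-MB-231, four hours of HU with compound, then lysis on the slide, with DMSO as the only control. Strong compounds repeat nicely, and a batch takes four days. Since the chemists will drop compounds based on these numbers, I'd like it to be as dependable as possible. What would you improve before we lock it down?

I'd add controls first, because DMSO alone can't distinguish an inactive compound from a failed run.

1. Include a strong reference inhibitor in every batch, at both full and roughly half-maximal effect, and set acceptance limits from repeated runs.
2. Add no-HU and compound-only arms to catch effects unrelated to stalling.
3. Score at least 150 fibres blind, and require three independent runs and two or three concentrations before dropping a compound. Treat runs as the replicates and allow an inconclusive category.
4. Retest apparent negatives by digesting permeabilised cells with S1 nuclease before spreading, since degradation may leave one labelled strand that still stains at full length. Pilot this in your cells, with digested DMSO, no-HU and mirin rescue controls, because S1 also cuts gaps.
5. Specify passage range, seeding density, fresh HU, lysis time, slide angle, humidity and antibody lots, since spreading transfers poorly between labs.
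6. Have both sites score the same images, then test the same coded compounds, including weak ones. This separates scoring differences from bench differences before decisions depend on them.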